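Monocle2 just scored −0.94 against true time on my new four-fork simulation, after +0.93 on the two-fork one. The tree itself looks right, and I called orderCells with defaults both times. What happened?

Your pseudotime is almost certainly just running backwards. Without root_state, orderCells picks an end of the tree's longest path as the root, with no knowledge of which end is early. It happened to choose correctly on the two-fork simulation, and a magnitude of 0.94 suggests the ordering is still good.

1. Plot the trajectory coloured by true time, then by State and Pseudotime. If pseudotime zero sits at a late tip, that confirms it.
2. Find the State holding most of your earliest cells, say the first 5% by true time, and run cds <- orderCells(cds, root_state = thatState). It must be a terminal state of the tree.
3. Recompute the correlation, overall and within each lineage. I'd expect it to be strongly positive, though not necessarily exactly 0.94.

Re-root instead of flipping the sign or taking the absolute value. On a branching tree, starting from a leaf reverses the path back to the true origin but leaves side branches running forwards.

If the earliest cells land in an internal state, check for a spurious twig near the origin and rerun reduceDimension with a smaller ncenter. For the benchmark, automate the root selection, since State numbers change between fits, and give every method that accepts a root the same information.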